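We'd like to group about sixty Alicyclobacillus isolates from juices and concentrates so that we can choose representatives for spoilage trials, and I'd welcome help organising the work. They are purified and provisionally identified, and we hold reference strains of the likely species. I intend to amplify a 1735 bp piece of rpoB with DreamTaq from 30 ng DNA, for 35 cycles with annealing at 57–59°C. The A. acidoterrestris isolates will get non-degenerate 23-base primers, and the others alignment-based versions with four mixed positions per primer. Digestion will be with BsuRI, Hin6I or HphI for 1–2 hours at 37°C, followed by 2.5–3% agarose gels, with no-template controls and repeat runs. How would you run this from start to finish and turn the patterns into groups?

Your plan should work. Group the isolates by their combined three-enzyme pattern, anchor the groups to your reference strains, and choose representatives from each.

1. Run the references first with the appropriate primers, settle the annealing temperature, and compare their digests with predictions from rpoB sequences.
2. Amplify the isolates in batches, allowing about two minutes for extension and including a no-template control. Confirm a single band near 1735 bp.
3. Digest each product with each enzyme separately. Run a 50 or 100 bp ladder and the same reference digest on every gel.
4. Score bands above roughly 100 bp, with a size tolerance set from your repeats. Fragments should total about 1735 bp, allowing for doublets and small lost pieces. An excess usually means partial digestion.
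5. Letter each enzyme's patterns, giving every isolate a code such as A-B-A. Identical codes form a group. Dice similarity with UPGMA will show how the groups resemble one another.
6. Repeat unique or ambiguous profiles from fresh PCRs, and sequence a representative of any group that matches no reference.
7. Take at least one isolate per group into trials, and two or three from large groups, spanning products, sources and guaiacol production.

You might wonder whether the degenerate primers could amplify something else and create false groups. Four two-base positions give only 16 variants per primer, which is modest, and you are using pure cultures with reasonably stringent annealing. A wrong product would have to dominate the reaction and also happen to be about 1735 bp, which is very unlikely. With both pairs spanning the same region, the patterns come from restriction sites within rpoB, so you can analyse all the isolates together.

Three enzymes should separate the species and may reveal subgroups within them. Isolates sharing a profile can still differ in spoilage behaviour, which is why the large groups deserve several representatives.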